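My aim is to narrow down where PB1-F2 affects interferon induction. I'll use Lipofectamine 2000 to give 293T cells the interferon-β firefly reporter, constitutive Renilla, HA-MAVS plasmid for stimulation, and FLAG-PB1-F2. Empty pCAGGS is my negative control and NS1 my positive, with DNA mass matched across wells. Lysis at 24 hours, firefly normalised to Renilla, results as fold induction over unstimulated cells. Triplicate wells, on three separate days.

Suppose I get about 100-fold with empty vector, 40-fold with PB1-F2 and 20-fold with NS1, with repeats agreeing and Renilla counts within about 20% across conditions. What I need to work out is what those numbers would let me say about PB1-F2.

Your numbers amount to a 60% reduction with PB1-F2 and an 80% reduction with NS1, so the first question is whether something nonspecific could produce a 2.5-fold drop. PB1-F2 can disturb mitochondria and harm cells, and an extra expressed protein can compete with the reporters. However, toxicity or general suppression on that scale should show in Renilla, and a 20% difference is far too small to explain your result. Normalisation is unlikely to be creating the effect.

PB1-F2 could also lower the amount of HA-MAVS, leaving a weaker stimulus. Matched DNA and steady Renilla argue against a general transfection or expression problem, though they cannot exclude selective loss of MAVS. That would still be an effect at the level of MAVS, but it would change the mechanism you propose. An HA and FLAG blot of the lysates would address it.

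For locating the effect, what matters is that overexpressed MAVS signals without needing RNA recognition by RIG-I. An inhibitor acting only upstream should therefore leave this response largely intact. NS1 is best known for acting at RIG-I, but it can also have downstream and host gene expression effects, depending on the strain. It shows that your assay can be inhibited without marking a particular step.

You can say that PB1-F2 reduces MAVS-driven interferon-β promoter activation by about 60% in 293T cells, consistent with action at MAVS or downstream of it. The data do not establish direct binding, exclude an additional upstream effect, or show that PB1-F2 is intrinsically weaker than NS1, since their expression may differ. To narrow the position further, stimulate with TBK1 or IKKε and with constitutively active IRF3-5D. If those responses are spared, the effect lies around MAVS, whereas inhibition of the kinase response but not IRF3-5D would point to the kinases or IRF3 activation.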